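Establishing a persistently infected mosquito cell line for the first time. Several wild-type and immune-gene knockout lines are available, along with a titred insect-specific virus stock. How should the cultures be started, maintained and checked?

Infect at a low multiplicity, then passage the cells as usual alongside matched mock cultures. Allow roughly ten to thirty passages for titres to settle.

1. Check the starting cells. Confirm the knockouts and test for mycoplasma and resident viruses, since Aag2 lines often carry cell fusing agent virus and Phasi Charoen-like virus. Freeze uninfected stocks.
2. Start three independent T25 flasks and a mock for each line, comparing each knockout with its own parent. Infect at 60 to 70% confluence and an MOI of about 0.1, in 1 ml for one to two hours, then wash and add 5 ml of medium.
3. Grow at 28 °C in the usual medium. Split about 1:5 when nearly confluent, usually once or twice weekly. Handle mocks first, with separate bottles of medium.
4. Save supernatant and a cell pellet at −80 °C at every passage, always at the same interval after splitting, because viral load varies with cell density. Record growth and viability relative to each line's mock.
5. Measure viral RNA by RT-qPCR at each early passage, and titre supernatant on fresh permissive cells, such as C6/36, every third to fifth passage. Include no-RT controls, since mosquito cells make viral DNA forms. Immunostaining or RNA FISH will show the proportion detectably infected.
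6. Call the culture persistent when growth and appearance are normal and infectious virus is still produced at a broadly stable level after at least ten passages. Some fluctuation is normal. Freeze vials every five passages and confirm that a thawed one still yields virus.

RNAi knockouts may go through a crisis from about day three or four, because without RNAi a normally harmless virus can become cytopathic. If so, change the medium, retain some conditioned medium and split gently once they regrow. Survivors can recover within a few weeks, but some lines, particularly Ago2 knockouts, may never do so. If they die, try an MOI of 0.01, though this may only delay the damage, so keep wild-type lines as your main model. If the virus disappears instead, try an MOI of 1 to 5.

Run experiments on comparably healthy cultures within a narrow passage window and sequence the virus at that point, because cell damage, adaptive mutations and defective genomes can masquerade as specific effects of the knockout.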